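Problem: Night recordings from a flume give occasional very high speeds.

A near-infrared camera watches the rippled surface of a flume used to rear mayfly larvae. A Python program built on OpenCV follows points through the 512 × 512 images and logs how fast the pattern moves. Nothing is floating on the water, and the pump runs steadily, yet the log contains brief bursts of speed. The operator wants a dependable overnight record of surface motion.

Likely cause: Pyramidal Lucas-Kanade tracking is confusing one ripple with another. Crests resemble each other and keep deforming, so a small patch is ambiguous, and coarse pyramid levels put distant wrong matches within reach. Shrinking the patch leaves even less to identify it by.

Remedy: Make the window much larger and search at full resolution only. In `cv2.calcOpticalFlowPyrLK`, set `winSize=(129, 129)` and `maxLevel=0`, which means a single level. Expect slower processing.

Next, track each point forward one frame and back again, and keep it if both steps succeed and it lands within 8 pixels of its start. A quarter-pixel cutoff, sensible for solid targets, can eliminate most water trajectories.

Verification: These numbers have only informal support and may need adjusting for your camera. Replay a short recording with tracks drawn on it at widths of 31, 65 and 129, noting jumps and track survival. Go smaller only if jumps remain just as rare. The large window smooths fine motion, and the logged pattern speed need not equal the current.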